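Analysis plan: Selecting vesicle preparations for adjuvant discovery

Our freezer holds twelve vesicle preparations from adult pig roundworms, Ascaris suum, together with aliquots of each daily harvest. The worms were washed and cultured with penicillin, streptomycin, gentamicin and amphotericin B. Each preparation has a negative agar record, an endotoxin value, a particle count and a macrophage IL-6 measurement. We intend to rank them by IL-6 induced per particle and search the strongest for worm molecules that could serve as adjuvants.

These worms came from intestines, yet they received no ciprofloxacin and their medium was never tested for mycoplasma. That organism can persist under the usual drugs, and gentamicin is no assured substitute. It generally escapes routine agar, lacks endotoxin and travels with vesicles through filtration and separation. Because it adds particles and stimulates TLR2, our ranking could reflect contamination.

First, we will classify all twelve preparations as having unknown mycoplasma status and test the daily aliquots by PCR. Any preparation with a positive or untestable harvest will be withheld from ranking, as no correction factor exists.

Second, we will produce replacement and confirmation batches. Worms will receive four washes of 15 minutes and three of one hour, each in fresh 0.9% saline at 37 °C containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Culture will use serum-free RPMI, changed daily, with those concentrations halved. Ciprofloxacin will thus stay at 5 µg/mL throughout.

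Third, every daily harvest must clear both a mycoplasma assay and plating. We will stop by day three, before the worms deteriorate, and combine days only after checking that their activity is comparable.

Fourth, we will use one separation method consistently, although which one matters little, and describe the counts as particles. We will measure final endotoxin and multiply it by the added volume divided by total well volume to obtain each well's exposure. Wells given vesicles alone will be read against vesicle-depleted fractions and processed medium that never held worms.

Finally, since this regimen has support from just one laboratory and might affect vesicles, we will examine contamination, motility and IL-6 induction with and without ciprofloxacin. Adjuvant discovery will proceed only if activity recurs in mycoplasma-negative material.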